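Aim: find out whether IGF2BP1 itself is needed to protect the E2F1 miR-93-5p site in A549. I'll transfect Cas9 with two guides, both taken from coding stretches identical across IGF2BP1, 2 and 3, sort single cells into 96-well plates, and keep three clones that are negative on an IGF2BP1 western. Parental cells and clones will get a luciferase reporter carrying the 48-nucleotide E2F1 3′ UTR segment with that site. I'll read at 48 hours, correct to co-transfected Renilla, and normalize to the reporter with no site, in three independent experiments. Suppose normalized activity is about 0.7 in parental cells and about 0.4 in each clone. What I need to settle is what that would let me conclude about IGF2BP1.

Let's begin with what the luciferase reports. Relative to the no-site control, the segment causes 30% repression in parental cells and 60% in the clones. That fits lost protection, although more miR-93-5p could give the same signal, and a seed mutant would confirm that repression runs through that site.

Could we be seeing clonal quirks or chance off-target edits? Those would have to produce a similar shift in three separate clones, which is unlikely unless they share a cause.

Here we have built in a shared cause. Both guides match IGF2BP2 and IGF2BP3 as well as IGF2BP1, so, assuming the PAMs are conserved too, Cas9 should cut all three genes. Selecting IGF2BP1-negative clones enriches for efficient editing, making paralog disruption likely in every clone, and an IGF2BP1 western won't reveal it. These paralogs bind overlapping RNA targets. If IGF2BP1 were dispensable and IGF2BP3 did the protecting, or all three were redundant, we could see exactly the same fall from 0.7 to 0.4.

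So we can conclude that the edited cells repress this segment more strongly, consistent with protection by the IGF2BP family, but not that IGF2BP1 itself is needed. We should sequence and blot all three paralogs, then use guides unique to IGF2BP1 and confirm that the other two remain intact. A fall in those cells, reversed by guide-resistant IGF2BP1 at normal levels, would establish the requirement. Rescuing the present clones would show only that IGF2BP1 can supply protection.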